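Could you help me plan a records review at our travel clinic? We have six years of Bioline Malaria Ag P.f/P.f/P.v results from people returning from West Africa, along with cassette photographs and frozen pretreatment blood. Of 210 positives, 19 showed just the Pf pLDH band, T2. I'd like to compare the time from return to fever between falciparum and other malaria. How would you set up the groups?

Ordinarily you would put anyone with either Pf band in the falciparum group, but a lone T2 seems to be how malariae and ovale typically read on this cassette. Both can present late, so misfiling them could give falciparum a false tail of delayed illness.

1. Move those 19 travellers to "malaria, species unresolved". Avoid even "presumed falciparum", however strong the band looks.
2. Assign HRP2-positive records to falciparum and those with only the vivax band to vivax, allowing that coinfections may be hidden.
3. Run PCR for falciparum, vivax, malariae and ovale on the frozen blood, starting with the 19, and regroup them accordingly. Consider hrp2/3 deletions only where it finds falciparum.
4. Ask a clinician to contact anyone with ovale about relapse prevention.
5. If some cannot be typed, show your comparison with them outside and then inside the falciparum group.

The supporting data are sparse and other labs report varying results, so check in your own archive how often each PCR species gave a lone T2.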